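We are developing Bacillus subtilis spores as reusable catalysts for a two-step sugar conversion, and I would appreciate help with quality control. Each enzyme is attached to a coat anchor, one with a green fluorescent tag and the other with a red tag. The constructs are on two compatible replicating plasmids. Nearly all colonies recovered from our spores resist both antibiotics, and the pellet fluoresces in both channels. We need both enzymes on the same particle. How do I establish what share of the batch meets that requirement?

The natural first move is to multiply the two retention rates and call the result the doubly labeled share. However, a plasmid-borne fusion can leave many spores dark even when over 99% keep its marker. Each protein must still be expressed in the mother cell, mature, assemble and stay attached. Two plasmids can therefore give a mixture of double, single and absent labeling, which a glowing pellet conceals.

1. Prepare untagged spores to set thresholds, and single-color spores to check bleed-through.

2. Choose a few hundred spores from your batch in brightfield alone. Then classify each as green only, red only, both or dark.

3. Calculate p = doubly labeled spores / n, where n includes every chosen spore. The standard error is sqrt(p(1 − p)/n).

4. Measure retention of each marker in that same batch, using colonies first grown without selection. If more spores lack a color than lack its marker, marker loss cannot account for the excess.

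5. Rebuild the strain with both fusions in tandem, in single copy at amyE, with a terminator between them. This is the change most likely to improve consistency. Keep each anchor's native promoter and ribosome binding site, since swapping them can alter localization.

6. Repeat the count on independent preparations of the new strain. Integrated fusions tend to be fainter but to label over 90% of spores, so adjust the exposure and reimage the controls.

7. If dark spores persist, image sporulating cells to distinguish absent expression, failed assembly and later loss. Try the other tag orientation if signal stays cytoplasmic, and use unfused fluorescent protein to check for nonspecific sticking.

8. Assay sugar conversion separately, because fluorescence does not establish enzyme activity.

These expectations derive from exosporium proteins in one species, and the size of the plasmid-associated dark fraction is not established. Use your measured p for quality control.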